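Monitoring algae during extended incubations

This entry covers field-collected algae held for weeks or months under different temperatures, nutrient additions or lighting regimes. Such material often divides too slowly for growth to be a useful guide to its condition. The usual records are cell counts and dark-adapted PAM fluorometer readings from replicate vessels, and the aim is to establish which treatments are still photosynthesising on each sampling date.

A normal-looking Fv/Fm can outlast measurable electron transport, even in closely agreeing replicates. How soon this happens is poorly known for most algae, so follow these steps on day zero and at every sampling, initially weekly.

1. Darken samples for the same interval, five minutes or more, and record Fv/Fm. Consistent timing keeps dates comparable.
2. Give the same sample a rapid light curve, because activity must be tested under illumination. Try nine steps of 20 seconds, ending high enough to saturate fresh material.
3. Compute rETR = 0.5 × E × (Fm′ − F)/Fm′ to estimate relative electron flow. E is irradiance, F is fluorescence at that step, and Fm′ is its saturated maximum.
4. For responding samples, fit rETR = E/(aE² + bE + c). Compare rETRmax = 1/(b + 2√(ac)) with day zero to reveal losses that Fv/Fm hides.
5. If nothing responds, test a filtered blank and active algae to exclude instrument faults, then record transport as undetectable. This does not establish death.
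6. Reserve the word "active", and comparisons of treatment photophysiology, for dates with measurable transport. Where the curve was missed, log only "variable fluorescence detected", since nothing more was shown.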